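# Test whether a "cleavage fragment" needs its parent protein

When a stress blot shows a full-length protein fading and a smaller C-terminal band growing, consider separate synthesis before mapping cleavage sites. This happens with focal adhesion kinase (FAK) in etoposide-treated mouse embryonic fibroblasts. FAK falls, caspase 3 is activated and a 40 kDa band appears, yet the band survives caspase inhibition and is not a FAK fragment.

## Why it happens

The band appears because the cells make FRNK, a protein matching FAK's C-terminus, from its own induced transcript. C-terminal antibodies detect both proteins. FRNK appears without FAK, and active FAK still falls without FRNK, probably through lysosomal degradation.

## What to do

In these fibroblasts, use 20 µM etoposide and blot at 24 hours. The transcript is detectable at 14 hours in apoptosis-resistant Bax/Bak double-knockout fibroblasts.

1. Stress cells with and without the caspase inhibitor QVD-OPh, keep an unstressed control, and confirm the block. Blot with a C-terminal antibody and run RT-PCR for FRNK's unique noncoding exon. A persisting band with induced transcript points to FRNK. A lost band without transcript points to caspase cleavage, and a partly reduced band with transcript suggests both. Persistence without transcript suggests another source, such as a different protease.
2. Stress cells that lack the parent but retain the internal transcription unit, such as Fak exon 15 knockouts. A band appearing there cannot be a FAK fragment, although this alone does not identify it.
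3. Confirm its identity by deleting the Frnk-specific noncoding region. Expect the band to vanish completely while FAK levels match those of identically treated wild-type cells.

## How far it reaches

FRNK also rises as active FAK falls in etoposide-treated CT26 mouse colon carcinoma cells and irradiated mouse gastric mucosa. However, expect only about a third of cell lines to induce it under genotoxic stress. Check first in human cells, with non-genotoxic triggers or in later apoptosis, and don't assume that the pattern carries over to other proteins with internal promoters.

## When the usual reading is right

Caspases do cleave FAK in other settings, and a smaller band formed from purified protein and a protease is a cleavage product. Antibodies to epitopes upstream of residue 693 miss FRNK, so their signal can be read as FAK even under stress.

## The decision

Reciprocal bands do not establish cleavage, even alongside active caspases. Map cleavage sites only if the small band needs the parent. If it appears without the parent, look for its own transcript.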